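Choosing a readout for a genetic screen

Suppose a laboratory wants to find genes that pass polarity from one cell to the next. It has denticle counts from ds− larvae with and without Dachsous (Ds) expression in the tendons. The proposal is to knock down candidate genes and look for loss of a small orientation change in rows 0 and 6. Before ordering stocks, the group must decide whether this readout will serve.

A screen for relay genes needs a phenotype caused by relay. Small distant changes can also appear without Fat (Ft), the partner through which Ds signals. The existing comparison could thus send the group after modifiers of a side effect. Validate the readout first.

1. **Build the full comparison.** Raise ds− and ft− larvae, each with driver alone and with driver plus the same UAS-ds, in matched backgrounds. The ft− pair matters most, since it reveals what changes without signalling. It needs its own baseline because the mutants differ.

2. **Collect third instars.** Begin with five or more per genotype, and use their variance to set the final number. First instar polarity barely depends on Ds and Ft, and the conclusions do not transfer to the adult abdomen.

3. **Map the rows.** Rows 1, 2, 4 and 5 contact tendons, rows 0 and 6 are two cells away, and row 3 is ambiguous. Inspect outlines for tendon gaps and irregular rows.

4. **Score blind.** For each row and larva, divide anterior minus posterior denticles by all denticles, sideways ones included.

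5. **Subtract twice.** Calculate (ds− with construct − ds− baseline) − (ft− with construct − ft− baseline), with a confidence interval across larvae. A shift toward the source is negative for row 0 and positive for row 6.

6. **Check the pattern.** Adjacent rows in ft− should show no clear repolarisation. In the experiment, row 0 should track row 1, and row 6 should track row 5. Changes independent of the neighbour argue against relay.

Proceed only if an outer row turns toward the source by more than it does in the control, and its inner neighbour responds too. Expect a response confined to immediate neighbours, which would leave this screen without a readout. The evidence is thin, however, and the subtraction assumes similar nonspecific effects in both mutants. If the interval still admits a usable effect, score more larvae before deciding.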